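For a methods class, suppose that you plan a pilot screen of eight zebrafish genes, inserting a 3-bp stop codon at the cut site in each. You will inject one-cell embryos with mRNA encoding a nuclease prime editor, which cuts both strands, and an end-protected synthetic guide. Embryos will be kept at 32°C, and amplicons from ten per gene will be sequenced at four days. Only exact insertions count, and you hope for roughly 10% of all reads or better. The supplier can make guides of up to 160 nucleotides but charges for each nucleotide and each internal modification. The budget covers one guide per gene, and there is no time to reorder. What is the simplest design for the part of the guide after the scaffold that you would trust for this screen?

What is the least I could order? A primer-binding site and a three-base template would let the editor write the stop codon onto one broken end, leaving end joining to seal it. Because both strands are cut, insertion does not strictly require homology.

Would those insertions be exact? Reverse transcriptase can continue past the template into the scaffold, and end joining can retain the extra bases. I could therefore get frequent insertions but too few that count.

Could an internal blocker fix that? An abasic spacer should limit read-through, but it costs extra and leaves nothing to align the far junction. A short homology arm addresses both problems, since the new strand can anneal across the break and unmatched scaffold-derived bases can be trimmed.

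Is homology useless in such early embryos? I doubt it, because they repair breaks readily through microhomology. Guide degradation is already addressed by end protection, and 32°C should favour editor activity.

Does length rule it out? With a 20-base spacer, a 76-base scaffold, 13 bases of homology, the insertion and a 12-base primer-binding site, I need 20 + 76 + 13 + 3 + 12 = 124 nucleotides, comfortably below 160. With no reorder possible, dropping those 13 bases seems a poor saving.

What would I order, then? After the scaffold, reading 5′ to 3′, I would place about 13 nucleotides templating the sequence immediately on the PAM side of the cut, three templating the stop, and a roughly 12-nucleotide primer-binding site, with no internal modification or added structural motif. Before ordering, I would check that each stop lands in frame and that the insertion disrupts the target enough to discourage recutting. I am fairly confident this will beat the insertion-only design for exact edits, but I expect 10% at some genes rather than all eight.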